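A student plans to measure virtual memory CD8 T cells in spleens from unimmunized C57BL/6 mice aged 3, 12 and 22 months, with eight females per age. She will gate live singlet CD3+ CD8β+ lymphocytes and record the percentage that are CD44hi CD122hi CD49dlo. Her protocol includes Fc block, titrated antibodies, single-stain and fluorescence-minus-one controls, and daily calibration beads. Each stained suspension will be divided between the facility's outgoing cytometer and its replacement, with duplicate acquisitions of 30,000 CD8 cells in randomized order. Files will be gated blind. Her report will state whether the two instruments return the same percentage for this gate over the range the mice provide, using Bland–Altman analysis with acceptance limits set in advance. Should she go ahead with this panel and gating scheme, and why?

The claim in this study is that two cytometers return the same percentage, so any objection has to explain how it would create or conceal a disagreement between them.

Consider the mice first. Old spleens can contain large CD8 clonal expansions, and marker intensities may shift with age, so cells in this gate at 22 months need not be biologically equivalent to those at 3 months. That would matter in a study of how virtual memory cells arise. Here, each spleen is compared with itself, and any unusual cells go to both instruments. The three ages are useful because they should spread the percentages over a wide range.

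Next, follow the sample to the machines. Because the suspension is divided after staining, both portions share the same dissection, antibody mixture and washes. One portion could wait longer and lose viability or signal, but randomized order keeps that from consistently favoring either cytometer. Daily beads track drift, and blind gating guards against nudging a boundary toward agreement.

The panel deserves a closer look because CD122 and CD49d do not always separate into tidy populations. Different lasers, filters and detectors could move borderline cells across the gate. Titration, single stains and fluorescence-minus-one controls give her a sound basis for setting up each instrument. If one still resolves these markers differently enough to change the percentage, that is exactly what the facility needs to discover. CD8β is also a sensible choice, since it excludes cells bearing only CD8αα.

Finally, could noise obscure the answer? If 20% of 30,000 cells fall in the gate, the counting error is only about a quarter of a percentage point. Duplicates show how well each instrument agrees with itself, and the Bland-Altman plot can reveal whether disagreement grows with the percentage. Twenty-four mice give moderately precise limits of agreement, judged against a standard fixed before she sees the data.

I am confident that the design fits the claim she intends to make. She should go ahead with the panel and gating scheme as planned.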